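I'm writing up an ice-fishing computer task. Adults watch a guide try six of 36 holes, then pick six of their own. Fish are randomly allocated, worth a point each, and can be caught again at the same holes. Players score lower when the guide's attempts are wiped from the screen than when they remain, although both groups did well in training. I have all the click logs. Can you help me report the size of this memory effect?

Before calling it memory, check who is replaying the guide. Wiping the screen can lead a few adults to repeat every hole, empty ones included, however well they trained. That requires remembering all six locations, yet it lowers the average just as forgetting would.

Set aside trials where the guide always caught fish. Label players who match the full set on at least half the remaining trials as copiers, and test other thresholds. Report their proportion in each group and the score gap with and without them. Keep that breakdown descriptive, because wiping itself influences who copies.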